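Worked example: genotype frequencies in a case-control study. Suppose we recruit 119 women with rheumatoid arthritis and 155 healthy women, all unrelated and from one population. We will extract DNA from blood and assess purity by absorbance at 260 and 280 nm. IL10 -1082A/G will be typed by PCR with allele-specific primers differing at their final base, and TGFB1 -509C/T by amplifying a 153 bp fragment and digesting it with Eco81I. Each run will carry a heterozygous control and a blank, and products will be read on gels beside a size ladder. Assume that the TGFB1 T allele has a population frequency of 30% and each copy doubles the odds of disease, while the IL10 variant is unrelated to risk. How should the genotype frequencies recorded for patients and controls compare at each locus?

The expected TGFB1 frequencies follow from Hardy-Weinberg proportions. With T at 30%, the population is 49% CC, 42% CT and 9% TT. Rheumatoid arthritis is uncommon, so healthy controls should closely match this. Weighting the genotypes by odds of 1, 2 and 4 gives 0.49, 0.84 and 0.36, which are divided by their sum, 1.69, to obtain the patient frequencies.

The recorded values could differ if digestion varied between runs. Eco81I cuts the C allele, so incomplete digestion makes CC resemble CT and inflates the T frequency. However, the heterozygous control would reveal a failed run, and occasional tube failures should affect both groups alike. Miscalling a few percent of samples would only slightly narrow an expected allele frequency gap of 16 percentage points. Erasing it would take gross or strongly group-specific error, which nothing here suggests.

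At IL10, extension from a mismatched primer could create false heterozygotes, while a failed reaction could create false homozygotes. The heterozygous control shows that both reactions work, although it does not prove their specificity. Even so, such errors would create an association only if they differed between patients and controls, and both groups supply the same kind of DNA to the same assay.

The recorded frequencies should therefore follow the underlying genetics. At TGFB1, controls should be about 49% CC, 42% CT and 9% TT, or roughly 76, 65 and 14 women. Patients should be about 29% CC, 50% CT and 21% TT, or roughly 35, 59 and 25 women. The T frequency rises from 30% to about 46%, giving an allelic odds ratio near 2 and a difference of almost four standard errors, which this study should usually detect. At IL10, the two groups should have similar genotype frequencies, differing only through sampling variation.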